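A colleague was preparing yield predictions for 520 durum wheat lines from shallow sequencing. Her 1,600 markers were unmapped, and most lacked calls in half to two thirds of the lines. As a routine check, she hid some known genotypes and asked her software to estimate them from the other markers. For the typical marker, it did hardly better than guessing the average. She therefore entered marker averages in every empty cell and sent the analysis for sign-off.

Cross-validate yield prediction before settling on averages. Build one matrix by iterative random forest imputation, without phenotypes, and another by mean filling. Run GBLUP on identical, repeated folds and keep whichever correlates better with held-out yields, including within subpopulations.

Her check measured only genotype recovery. A median per-marker R² near zero can coexist with better trait prediction, possibly because faint relationship signals accumulate across markers. Forests tend to gain most over means under heavy missingness like hers, exactly where recovery looks worst. A gain is not guaranteed, but her check cannot exclude one.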